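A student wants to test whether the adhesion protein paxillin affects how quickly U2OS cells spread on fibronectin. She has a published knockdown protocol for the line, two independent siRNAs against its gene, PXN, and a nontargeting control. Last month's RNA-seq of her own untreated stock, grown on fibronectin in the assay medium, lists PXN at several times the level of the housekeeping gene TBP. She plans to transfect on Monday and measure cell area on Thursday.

Question 1. When does borrowing a published cell line undermine a knockdown?

It does so when the target is barely expressed, roughly below one part per million across independent untreated RNA-seq samples. Any phenotype is then probably off-target.

Question 2. Does that concern apply to her?

It does not. PXN exceeds TBP in her own stock under her assay conditions, so there is ample transcript to silence.

Question 3. What should she do on Monday?

She should transfect as planned, then confirm protein loss, agreement between the siRNAs, and rescue with an siRNA-resistant construct.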